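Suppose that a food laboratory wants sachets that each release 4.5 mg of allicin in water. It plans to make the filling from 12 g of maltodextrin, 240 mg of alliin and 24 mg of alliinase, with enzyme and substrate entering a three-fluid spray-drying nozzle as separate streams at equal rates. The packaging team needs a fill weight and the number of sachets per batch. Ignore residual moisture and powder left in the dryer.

Question 1. How must the powder be made before its recipe can be used to predict a fill weight?

The alliin must go through the inner channel and the alliinase through the outer, because that arrangement delivers the theoretical yield. Dissolve the maltodextrin in 388 g of water to make a 3% w/w solution, and split it in two. Add the alliin to the inner portion and the enzyme to the outer. The amounts given already provide the required 1:10 enzyme-to-substrate mass ratio. Run both streams at 2.5 mL/min, using inlet air at 120 °C and an outlet temperature of 50 °C or less.

Question 2. What fill weight and sachet count follow, and how are they confirmed?

Each milligram of alliin can supply 0.46 mg of allicin, so the batch can supply 240 × 0.46 = 110.4 mg. The solids total 12.264 g, giving 9.0 mg per gram. A sachet therefore needs 4.5 ÷ 9.0 = 0.50 g, and the batch fills 24 sachets. Confirm this by dissolving one fill and measuring its allicin an hour later. Should it read low, add new alliinase, which will raise the reading only if some alliin is still unconverted.

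Question 3. Could the operator put the enzyme in the inner channel for protection, and cover any shortfall with extra enzyme in each sachet?

No. In maltodextrin at equal flows, that routing forfeits more than a fifth of the allicin. A 0.50 g sachet would release under 3.6 mg, and raising the fill to compensate would leave enough for 19 sachets at most. Extra enzyme cannot help, since the powder no longer contains its full share of usable alliin. The protection is also unnecessary, as alliinase withstands gentle drying in maltodextrin. The laboratory should feed the enzyme outside and specify 24 sealed, moisture-proof sachets of 0.50 g each.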